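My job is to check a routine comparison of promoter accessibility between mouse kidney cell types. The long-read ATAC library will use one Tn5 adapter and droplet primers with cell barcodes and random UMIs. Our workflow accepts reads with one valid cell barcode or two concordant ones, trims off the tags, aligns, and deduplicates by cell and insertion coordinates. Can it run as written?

These strands will have complementary ends, so a label at one end may get copied to the other. With this chemistry I expect most dual-barcode reads to show the same UMI twice, probably through fold-back extension. That would hurt if we rejected such reads, or counted each end's UMI as a separate molecule.

But no step here consults a UMI. A copied cell barcode still names the right cell, and tag copying neither duplicates the insert nor moves its boundaries. Each fragment will count once, whether its UMIs agree or not. I'll run the workflow unchanged and compare the promoter counts.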